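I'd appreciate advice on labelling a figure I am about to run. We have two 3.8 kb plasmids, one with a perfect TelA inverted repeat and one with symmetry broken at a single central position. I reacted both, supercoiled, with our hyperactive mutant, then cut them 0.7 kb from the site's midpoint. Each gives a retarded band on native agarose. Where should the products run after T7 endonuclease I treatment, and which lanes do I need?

The standard prediction joins arms in pairs, giving 3.8, 6.2 and 1.4 kb, but it will probably miss your main products. These TelA junctions tend to yield lone arms under quite gentle digestion, consistent with cuts in all four strands. Label 3.1 and 0.7 kb as the expected major products for both plasmids, with the paired sizes as secondary.

Your single central change should make essentially no difference. Even three changes can leave you with either readable pairs or mostly lone arms, for unknown reasons.

Purify each retarded band so that residual substrate cannot mask the 3.8 kb product. For each construct, load these lanes:

1. Load junction treated with 3 units for 10 minutes at 30 °C.
2. Load junction incubated without nuclease, to reveal arms left by ordinary telomere resolution.
3. Load nuclease-treated, unreacted linear plasmid, to reveal direct cutting of the repeat.

Arms appearing only in the first lane support a junction. Describe four-strand cleavage cautiously in your legend, because the evidence comes from one lab's gels and overdigestion has not been excluded. Earlier samples with less enzyme would help you check.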